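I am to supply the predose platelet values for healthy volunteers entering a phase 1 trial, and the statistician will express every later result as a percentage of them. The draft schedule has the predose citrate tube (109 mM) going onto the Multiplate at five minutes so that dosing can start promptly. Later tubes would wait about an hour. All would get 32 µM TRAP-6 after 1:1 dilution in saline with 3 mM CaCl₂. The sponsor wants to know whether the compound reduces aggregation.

My denominator would be too low. With calcium diluent, citrated blood responds to TRAP about 30% less at five minutes than at 30. A volunteer on placebo could seem to gain roughly 40%, and real inhibition could be hidden.

Plain saline actually beats calcium by about 20 units at five minutes, then trails it by about 20 from half an hour on. If an immediate reading were compulsory, I would use plain 154 mM NaCl with a separate reference range. I could not divide later calcium readings by that baseline, though, and I can't assume the reversal carries over to blood containing an antiplatelet drug.

Hirudin tubes with saline throughout would give the highest responses and only about a 10% early dip, but the trial has specified citrate.

Fortunately, only the draw has to precede the dose. The tube can wait while dosing goes ahead. I will ask for every sample, including the baseline, to be run with calcium at 60 minutes, well inside the 30 to 120 minute window.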